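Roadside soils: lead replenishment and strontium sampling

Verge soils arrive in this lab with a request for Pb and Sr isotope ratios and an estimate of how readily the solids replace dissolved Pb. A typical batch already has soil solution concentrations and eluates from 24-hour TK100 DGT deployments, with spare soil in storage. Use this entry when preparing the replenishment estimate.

A DGT-to-solution ratio reflects native resupply only when the sampler removes metal without otherwise altering the soil. TK100 also releases protons, which apparently desorb Pb.

1. Run Chelex alongside TK100 on the spare soil under identical conditions. TK100 can read around three to ten times higher, especially with weak buffering, and good replication won't expose this.
2. Convert eluate concentration to mass with M = ce(Vlayer + Veluate)/fe. Match recovery fe to the resin and fraction, because recoveries differ.
3. Compute cDGT = MΔg/(DAt) from diffusion layer thickness, diffusion coefficient, window area and time. Take R = cDGT/csolution to put both resins on one scale.
4. Report resupply from Chelex, since TK100 can be inflated even below R = 1. Values near 0.2 mean limited resupply.
5. Label unpaired TK100 values as upper bounds, because the excess varies too much to correct.
6. To test the cause, measure buffering and compare sampler-face pH with bulk pH, since interface acidification remains unverified.
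7. Use TK100 for Sr and isotope ratios, as Chelex holds Sr poorly. Cross-check Pb ratios between resins, because verges may mix sources.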